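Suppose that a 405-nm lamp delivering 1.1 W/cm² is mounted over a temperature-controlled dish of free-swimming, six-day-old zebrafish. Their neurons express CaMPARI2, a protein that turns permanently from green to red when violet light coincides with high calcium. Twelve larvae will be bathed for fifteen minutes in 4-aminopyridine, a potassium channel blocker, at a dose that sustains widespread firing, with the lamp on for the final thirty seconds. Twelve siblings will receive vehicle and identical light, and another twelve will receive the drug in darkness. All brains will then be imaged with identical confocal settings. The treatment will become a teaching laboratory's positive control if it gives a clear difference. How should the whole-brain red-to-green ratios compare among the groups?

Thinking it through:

Red protein accumulates only while calcium is high and the lamp is on, so the comparison depends on those final thirty seconds. Will the neurons still be active by then? Prolonged excitation can depress synapses, and seizure-like activity comes in bursts, but this dose is stated to sustain widespread firing. A thirty-second window sums many calcium transients, and twelve larvae average out differences in burst timing. I see little danger of missing the activity.

Is there enough light, or perhaps too much? Thirty seconds at 1.1 W/cm² delivers 33 J/cm², a suitable dose for converting CaMPARI2 in a small, largely transparent larva. Water absorbs very little at 405 nm, the exposure is brief and the dish is temperature controlled, so heating should be minor. Swimming changes each animal's orientation, but under a lamp covering the dish that should mostly add scatter.

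Could the lamp itself excite the vehicle group enough to erase the contrast? Larvae see violet light and respond to it, so visual and motor circuits should convert, along with spontaneously active cells. However, that is a subset of neurons firing intermittently, whereas the drug recruits much of the brain. CaMPARI2 converts slowly at low calcium, so the whole-brain average should remain well below that of treated siblings.

Does anything shift between exposure and imaging? Conversion is covalent, and replacement with new green protein is slow compared with an imaging session. Continued firing can dim the fluorescence, because calcium binding lowers the brightness of both forms, but that partly cancels in the ratio and cannot create red protein. The drug-treated larvae kept in darkness will reveal any apparent red signal unrelated to the lamp.

I expect the highest ratios with drug plus light, clearly lower ratios with vehicle plus light, and values near background with drug in darkness. I am confident of that order, and the experiment should go ahead as planned as the teaching positive control.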